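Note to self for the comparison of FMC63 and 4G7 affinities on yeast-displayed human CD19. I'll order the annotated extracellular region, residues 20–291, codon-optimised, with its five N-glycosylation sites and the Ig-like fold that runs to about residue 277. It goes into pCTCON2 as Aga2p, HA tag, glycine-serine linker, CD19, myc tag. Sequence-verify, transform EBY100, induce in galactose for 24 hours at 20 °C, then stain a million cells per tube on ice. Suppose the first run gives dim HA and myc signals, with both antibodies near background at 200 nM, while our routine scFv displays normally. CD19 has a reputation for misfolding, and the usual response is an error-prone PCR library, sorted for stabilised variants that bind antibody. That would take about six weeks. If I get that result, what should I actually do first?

Your normal scFv display largely clears the strain, medium, induction and tag staining, and sequencing excludes a frameshift. Weak affinity is a poor explanation, since 200 nM should be ample for both antibodies. Yeast glycans could mask their overlapping epitopes, but that would not readily explain two dim tags. Simple cleavage within CD19 should leave HA bright and myc dim. Losing both suggests that little of the fusion reaches the surface, so the antibody result says little yet about whether displayed CD19 is folded.

Retention of a misfolded domain would fit, and CD19's reputation makes that a serious candidate. But a library would mutate whatever insert you give it, so consider where your boundaries came from. The annotation to 291 marks what lies outside the membrane in a human cell. It does not define a unit that folds and secretes by itself. Your fold ends near 277, leaving about 14 residues that normally sit against the bilayer, and in CD19 that stretch is rich in tryptophan and leucine. Without its transmembrane helix, and followed only by a myc tag, it could become an exposed sticky patch that promotes aggregation or ER retention. That is an inference, but it predicts the same dim tags and is much cheaper to test.

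It also matters for your purpose. Variants sorted for antibody binding may carry mutations that shift the very affinities you want to compare, whereas trimming outside the fold leaves the domain's sequence native.

So first reclone CD19 as residues 20 to about 277, and stain it for HA, myc and both antibodies beside the original construct and the scFv. That should take a week or two. Judge rescue by antibody binding, because yeast can display misfolded protein with bright tags. I am confident in that order, though far from sure that trimming will suffice. If binding stays absent, build the library on the shorter construct.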